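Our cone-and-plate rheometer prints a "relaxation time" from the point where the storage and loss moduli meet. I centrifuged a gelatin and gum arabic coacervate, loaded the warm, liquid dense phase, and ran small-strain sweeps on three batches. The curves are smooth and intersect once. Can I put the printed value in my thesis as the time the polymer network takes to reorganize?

Refit the sweeps first. Coacervates can have a fast conformational mode, and once its viscosity exceeds about a quarter of the network mode's, the intersection mostly reflects that fast motion. The printed time can then be over tenfold too short, even with one tidy intersection.

Fit G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²] and G″ = Σ ηᵢω/[1 + (ωτᵢ)²] jointly, using two modes with shared, nonnegative viscosities ηᵢ and times τᵢ, and ω in rad/s. Quote the longer time with its uncertainty. If one mode fits equally well, the printed value stands.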